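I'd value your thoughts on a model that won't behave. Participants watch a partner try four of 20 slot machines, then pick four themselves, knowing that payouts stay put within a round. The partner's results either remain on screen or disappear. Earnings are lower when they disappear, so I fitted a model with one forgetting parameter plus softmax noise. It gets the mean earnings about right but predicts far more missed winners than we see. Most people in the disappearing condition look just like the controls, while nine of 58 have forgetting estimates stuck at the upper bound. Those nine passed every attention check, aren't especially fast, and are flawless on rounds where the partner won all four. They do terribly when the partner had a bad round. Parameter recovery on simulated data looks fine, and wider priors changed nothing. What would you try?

Your nine are probably copying the partner's choices regardless of outcome, which hiding results can prompt even in attentive people. That is perfect after four wins and awful after a bad round, and your model can only express it as forgetting, which wrongly predicts missed winners.

1. On bad rounds, count their picks of the partner's losers. Forgetting predicts roughly chance, whereas copying predicts nearly all, perhaps in order. In both conditions, flag anyone matching all four on at least half the rounds containing a loser.
2. Fit a mixture of outcome users and copiers, letting the proportion vary by condition, and check it reproduces missed winners and repeated losers separately. Recovery only tested data from your own model.
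3. If repeats are only partial, try separate memory for location and outcome.

Next batch, probe location and outcome memory on some rounds and ask about their aim, since they may be losing outcomes, saving effort or treating it as a recall test. Keep the nine in, since they may be most of your effect, but also describe the gap without copiers before calling it a memory cost.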